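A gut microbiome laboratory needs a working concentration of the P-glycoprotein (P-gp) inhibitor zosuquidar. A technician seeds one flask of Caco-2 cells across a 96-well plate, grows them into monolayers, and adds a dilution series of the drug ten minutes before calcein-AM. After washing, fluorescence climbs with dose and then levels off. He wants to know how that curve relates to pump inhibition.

The fraction of entering dye that becomes fluorescent is approximately h/(h + p + d), where the rate constants describe hydrolysis, pumping, and passive escape. Brightness misleads when h differs between samples, as it can after colonization induces esterases, or when dye is pumped into an enclosed lumen. Here, briefly treated monolayers from one flask share h and d and export into the medium. Rising brightness therefore means falling p.

He should subtract blanks, divide by vehicle fluorescence, fit the usual dose-response curve, and choose the lowest concentration on the plateau.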